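A cell biologist would naturally assume that cycloheximide activates the growth regulator mTORC1 because halting protein synthesis leaves amino acids unused. But it also halts replacement of a short-lived brake on mTORC1, whose disappearance possibly supplies some of the activation.

A microbiologist would likewise expect aminooxyacetate, which inhibits a sulfide-making enzyme, to reduce the hydrogen sulfide coming off a culture. The gas can increase instead, probably because related enzymes that consume it are inhibited too. In both cases, one readout sums two actions of a drug, and we have a name ready for only one.

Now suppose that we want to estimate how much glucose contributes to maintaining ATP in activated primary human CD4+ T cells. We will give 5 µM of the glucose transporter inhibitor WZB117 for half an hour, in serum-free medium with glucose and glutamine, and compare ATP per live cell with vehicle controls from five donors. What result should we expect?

ATP, like mTORC1 activity or sulfide, answers to several processes, and our subtraction will hand all their changes to glucose. You might expect respiration to make up any shortfall. But if the drug depresses that too, both losses push the same way, as both gains may with cycloheximide. ATP may fall, and the fall would overstate what glucose provides.

The analogy cannot tell us the doses. It happens that in these cells WZB117 can reduce oxygen use at just 1 µM, probably through an off-target action, while stopping glycolysis takes about 100 µM. Findings vary between laboratories, so measure both rates yourselves across that range. Record oxygen use for 25 minutes after dosing, with glutamine but no glucose, when a drop cannot reflect blocked import. Then supply 1 g/L glucose and read glycolysis from acidification. Be prepared to find no dose that strongly inhibits glycolysis with respiration and viability intact, and to use glucose withdrawal and add-back instead.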